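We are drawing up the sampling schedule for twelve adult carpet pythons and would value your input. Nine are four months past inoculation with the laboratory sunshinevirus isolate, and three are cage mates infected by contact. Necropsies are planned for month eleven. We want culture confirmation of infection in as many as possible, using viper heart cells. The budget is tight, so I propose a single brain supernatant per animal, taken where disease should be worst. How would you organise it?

Move the culture budget away from brain. Between about four and twelve months, it is the organ most consistently damaged, but it does not yield virus by your method. High-load oral-cloacal swabs do, and liver and kidney from inoculated pythons often do.

1. Start swabbing all twelve now. Collect an oral-cloacal swab from each every week into 3 mL of sterile phosphate-buffered saline. Recovery is established for roughly the first eight months, so do not wait for necropsy. Take particular care to include the three cage mates, because liver and kidney can fail after contact infection.
2. Run qPCR on the series and choose each snake's high-load samples for culture. These can confirm an animal whose tissues eventually yield nothing.
3. Pass the chosen fluid through a 0.45 µm filter to reduce contamination, then put it on the cells. This combination recovers virus, though it has not been tested against unselected swabs, unfiltered fluid or tissues taken the same day.
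4. At month eleven, collect liver and kidney with clean instruments and culture their supernatant. Pooling the two organs within each animal is acceptable and will save money.
5. Include positive and uninfected controls in every run. Call a culture positive only when it develops syncytia and qPCR confirms sunshinevirus.
6. Fix brain for histology and viral staining, and freeze a portion for qPCR. Its failure in culture does not establish that it is free of virus.
7. List results by animal, specimen and date. Any confirmed isolate demonstrates infection at that sampling, whereas a set of negative cultures leaves infection possible and should be reported as "not isolated".

If you can afford only two cultures per snake, spend one on its highest-load swab and the other on its pooled liver and kidney.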